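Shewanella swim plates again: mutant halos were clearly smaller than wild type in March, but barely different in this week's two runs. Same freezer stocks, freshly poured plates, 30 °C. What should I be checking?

I'd suspect the plates and the reading time first, since small changes in soft agar can hide a modest defect. Compare the actual diameters with March if you have them. If wild type has shrunk, look at the medium and incubation. If both are larger, suspect softer plates or a late reading. If only the mutant has changed, look at the inoculum.

- Agar strength and moisture are the likeliest causes. Check the agar brand, lot and percentage, and whether it was remelted. Use your March recipe (typically 0.25 to 0.3%), pour 25 mL per plate and dry for a fixed time, since "fresh" can mean two hours or overnight.
- A late reading lets the mutant catch up as wild type nears the edge or a neighbouring halo. Measure at several times, such as 8, 16 and 24 hours, and compare expansion rates.
- Nutrients or temperature may have shifted. Halos reflect growth and chemotaxis as well as swimming, so check the broth lot and strength, and put a thermometer beside the plates.
- Faster suppressors can take over during passaging or on the plate, often showing as flares or lopsided halos. Streak afresh from the freezer, avoid subculturing and never start from a halo edge. Confirm the genotype by PCR to exclude wild type contamination, though this won't detect suppressors.

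The quickest test is one run at 0.25, 0.30 and 0.35% agar, using three separate colonies per strain. Match exponential cultures to about OD600 0.5, stab 2 µL of each strain into the same plate, and incubate upright in a single layer. Include a nonmotile control if you have one.

If the gap returns at one concentration or time, standardise on that. If mutant colonies disagree, suspect a mixed stock and go back to the earliest vial. If nothing restores it, compare swimming under phase contrast and growth in broth, and treat the March result as condition dependent until you can reproduce it.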